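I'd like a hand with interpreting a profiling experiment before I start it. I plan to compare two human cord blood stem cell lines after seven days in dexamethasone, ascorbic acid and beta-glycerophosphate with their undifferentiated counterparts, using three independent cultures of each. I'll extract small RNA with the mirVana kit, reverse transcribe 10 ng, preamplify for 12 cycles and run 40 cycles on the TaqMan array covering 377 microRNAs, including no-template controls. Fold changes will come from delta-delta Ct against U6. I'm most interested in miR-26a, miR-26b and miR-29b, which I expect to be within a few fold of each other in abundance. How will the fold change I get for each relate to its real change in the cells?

Delta-delta Ct compares each assay with itself across two conditions, so any constant bias in extraction, reverse transcription or amplification cancels. This largely disposes of the concern about preamplification. Twelve cycles may favour one microRNA over another, but should do so equally in induced and undifferentiated samples. Random sampling becomes important at very low copy numbers, which is unlikely for these generally well-expressed microRNAs with 10 ng of input.

Cross-detection between miR-26a and miR-26b deserves consideration because their sequences are similar. However, they differ internally and at the 3′ end, where the stem-loop primer discriminates, and cross-reaction is likely to be roughly a few percent or less. It would matter if one greatly outnumbered the other. As an illustration, 1% cross-detection of an unchanged relative that is three times as abundant turns a true twofold rise into 1.97-fold. The same reasoning applies to miR-29b, whose relatives miR-29a and miR-29c differ from it at several positions and would need to be in large excess.

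A change in U6 would not cancel. A half-cycle shift caused by differentiation would move every result about 1.4-fold in the same direction, while leaving the three changes relative to one another intact. Nothing here specifically predicts a large shift, and the array provides its own check through comparison of U6 with the other small RNA controls and the mean Ct of well-detected microRNAs.

Each measured fold change should therefore track the real change in that microRNA, relative to U6 and averaged over the culture, in both direction and approximate size. Slightly imperfect PCR efficiency will modestly overstate changes calculated by assuming perfect doubling. As a rough guide, consistent changes of twofold or more should be credible, while those below about 1.5-fold will be harder to resolve. The miR-26a and miR-26b results can be read as separate measurements.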